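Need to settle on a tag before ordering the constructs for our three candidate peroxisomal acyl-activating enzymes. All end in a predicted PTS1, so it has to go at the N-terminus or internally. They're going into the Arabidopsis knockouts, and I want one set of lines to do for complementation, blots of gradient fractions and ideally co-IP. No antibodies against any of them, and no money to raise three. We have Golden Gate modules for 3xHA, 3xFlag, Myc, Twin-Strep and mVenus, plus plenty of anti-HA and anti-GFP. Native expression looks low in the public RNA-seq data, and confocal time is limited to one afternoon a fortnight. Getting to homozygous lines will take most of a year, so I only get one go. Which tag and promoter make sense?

I'd use a single N-terminal HA, written into the sequences you order, driven by the Arabidopsis UBQ10 promoter for all three. The tag is small, works for co-IP and uses antibody you already have. 3xHA normally blots more sensitively, but HA fusions can be abundant in total extract yet barely detectable in purified peroxisomes, and longer tandem tags may make this worse. Your enzymes may be unaffected, but with one go I'd keep the tag minimal and dip mVenus versions as backup.

UBQ10 gives moderate, fairly stable expression with less silencing than 35S, whereas the native promoters could leave you with nothing detectable after a year. Add a short, flexible glycine and serine linker, and keep the native stop codon so that the PTS1 stays exposed. I'd avoid internal tags, which are more likely to disturb folding.

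The compromise is that rescue under UBQ10 shows that the protein works, but not that it does so at its normal level or location in the plant. If that matters, or the phenotype is in pollen or seeds, dip native promoter versions at the same time, using roughly 2 kb upstream, and keep the T1 seed as insurance. N-terminal mVenus would be the better choice if live imaging became central, and your anti-GFP should recognise it, but it adds 27 kDa.

Before transforming, spend a week testing each construct in N. benthamiana for a full-length band in both total extract and an organelle pellet, and a successful pull-down. Include mVenus versions with a red peroxisomal marker, and one confocal afternoon should cover targeting for all three. If an enzyme looks unstable, try a longer linker or the other tag then.

Use a seed fluorescence marker such as FAST-Red if you can, since it speeds up finding homozygotes. Blot 15 to 20 T1 plants per construct, check rescue as early as the phenotype allows, and keep three independent lines segregating 3:1, favouring modest expressers. Try a gradient on T2 plants, loading more for HA than for the marker, and don't discard a rescuing line over a faint band there.

For co-IP, start with a few grams of tissue, 0.5% NP-40 and anti-HA magnetic beads. Transform an HA-mVenus-PTS1 control alongside the others, because it will reveal which matrix proteins stick nonspecifically, and you won't want to wait another year for it.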